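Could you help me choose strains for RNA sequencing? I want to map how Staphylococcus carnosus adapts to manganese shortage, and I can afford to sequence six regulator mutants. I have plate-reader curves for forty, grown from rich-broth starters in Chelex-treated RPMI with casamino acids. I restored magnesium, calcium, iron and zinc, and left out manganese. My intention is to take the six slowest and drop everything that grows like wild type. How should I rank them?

Regrow all forty before ranking. As little as 1 µM iron can rescue a mutant that handles manganese shortage badly, so your discard pile may contain the regulators you want.

1. Supplement Chelex-treated RPMI plus 1% casamino acids with only 1 mM MgCl₂ and 100 µM CaCl₂.
2. Grow overnight starters in this base.
3. Dilute 1:100 into five conditions: base, 1 µM manganese, 1 µM iron, 1 µM zinc, and all three.
4. Divide mutant by wild-type optical density in each condition, using blank-corrected readings before the plateau.
5. Shortlist strains whose ratio is below one in the base and approaches one with manganese, even if iron also restores it.

The base lacks three metals, so confirm specificity before paying for sequencing. Put each mutation into a strain lacking manganese importers, and ask whether the defect, measured against that parent, deepens. Choose your six from the confirmed strains, and harvest RNA where their defects show.

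Evidence for iron masking is limited to one Staphylococcus aureus gene. Your iron wells will show whether it applies here.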